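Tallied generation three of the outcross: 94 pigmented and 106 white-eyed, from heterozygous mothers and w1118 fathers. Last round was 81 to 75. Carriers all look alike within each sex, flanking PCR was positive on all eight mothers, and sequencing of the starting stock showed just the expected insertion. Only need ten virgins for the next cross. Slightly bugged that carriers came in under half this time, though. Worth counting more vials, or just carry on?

Just carry on. A split of 94 to 106 is ordinary sampling noise around 1:1. With 200 flies you expect 100 carriers with a standard deviation of about seven, so you'd see a split at least this uneven over 40% of the time. Adding the last round gives 175 carriers to 181 white-eyed flies, or 49%.

Your other checks agree. The uniform eye colour, positive flanking PCRs and starting sequence all fit a single insertion segregating normally. Counting more vials wouldn't change your next cross, since even a slight viability cost wouldn't stop you from outcrossing.

Collect your ten pigmented virgins, plus a few spares, and cross them to w1118 males as before. Keep passing the insertion through females, since that is where recombination replaces the flanking background. Holding the current vials at 18°C until you see larvae in the new ones gives you an easy backup.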